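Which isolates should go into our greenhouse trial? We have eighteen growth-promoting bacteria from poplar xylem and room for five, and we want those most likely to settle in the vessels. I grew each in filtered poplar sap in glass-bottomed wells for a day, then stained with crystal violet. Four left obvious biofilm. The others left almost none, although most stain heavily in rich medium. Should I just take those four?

**Best answer:** That shortlist could discard good colonizers. Vessels have cellulose-rich walls, and bacteria that grow in sap may still barely attach to bare glass. Screen again on glass coated with carboxymethyl cellulose (CMC) coupled to dopamine, which can raise coverage severalfold.

Dissolve sodium CMC at 10 mg/mL in 0.1 M MES, pH 5.5, and add one-third volume of ethanol. Activate with one molar equivalent of DMTMM for 15 minutes, add 0.7 equivalents of dopamine hydrochloride, and stir for a day in darkness. Dialyze against 1% NaCl for two days and water for three, then freeze-dry.

Prepare 0, 5, 10 and 20 mg/mL in water, adding 20 µL of 1 M NaOH per mL. Coat overnight at 37°C, rinse three times, and confirm with Calcofluor White.

Measure growth and stained area in both media, with matched cell-free blanks because CMC may bind the dye. Rank isolates in sap on the coating that best separates cultures from blanks. Support for the coating is limited to one strain, so check each isolate against its bare wells.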